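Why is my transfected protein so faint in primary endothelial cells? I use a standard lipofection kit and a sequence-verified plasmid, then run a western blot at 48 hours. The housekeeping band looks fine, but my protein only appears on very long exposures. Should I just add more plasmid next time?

More plasmid rarely helps reliably, because innate DNA sensing is probably shutting expression down. Use just 2.5 µg per million cells, and block the downstream kinases TBK1/IKKε by adding 5 µM MRT67307 as you transfect. Complete medium is fine. Wash off the complexes at 4 hours, but **add the inhibitor again and keep it there until 24 hours**, as shorter exposure does not work. Give the cells a drug-free day before harvesting. Expect roughly four to five times the protein, though evidence is limited, so include a no-inhibitor lane.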